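## Growing mats can already be depleted

Mats of *Phytophthora infestans*, *Phytophthora mirabilis* and *Pythium ultimum* in shallow rye broth use up free amino acids before they fill the dish. Expect about half to be gone at 20% surface coverage and nearly all at 80%. Biomass keeps rising afterward. Internal reserves may feed this growth, or broth proteins may; neither explanation is established.

Harvesting a large, growing mat as well-fed tissue can therefore distort species comparisons. Both *Phytophthora* species incorporate much more added nitrate in older, depleted cultures, whereas *Py. ultimum* incorporates it at similar rates at both stages.

## Stage cultures by their spent broth

This method is workable, though not shown to outperform staging by time or size alone.

1. Use one broth batch at 3.1 μl per mm² of dish, about 3 mm deep. Save uninoculated broth as a reference, expecting about 3 mM free amino acids.
2. Start each mat from one inoculum plug. Pilot each species, scheduling early harvests near 20% coverage, or 45% of the dish diameter. Allow roughly one day for *Py. ultimum*, two for *Ph. infestans* and three for *Ph. mirabilis*. For a depleted comparison, use 80% coverage.
3. Sample broth from every dish at harvest, because inoculum vigor shifts the timing. Remove protein with sulfosalicylic acid and measure free amino acids with an analyzer.
4. Aim for about 1.5 mM in early cultures and 0.03 mM in late ones. Discard overly depleted early cultures. No cutoff is established, but 40–70% remaining is a reasonable first window.
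5. Report residual concentrations for each species.

## Check an existing schedule

At your planned harvest, assay deproteinized spent and uninoculated broth. Ninhydrin is cheap but also detects ammonium, which can mask depletion, so use an analyzer for ammonium-supplemented broth. If about half or more remains, at similar levels across species, keep the schedule but confirm it in each run. If levels are low or unequal, harvest the more depleted species earlier. This detects depletion but does not show what sustains growth or whether hyphae are starving.

## When colony size is enough

The coverage guide applies to these three species in shallow rye broth. Recalibrate for your strains, medium and depth, and do not assume it transfers to shaken cultures or true fungi. Half-depleted *Phytophthora* cultures still use little nitrate, but the point at which their metabolism shifts is unknown.

Size or time is enough when measuring colony expansion itself, collecting DNA for identification, or asking only whether one- to two-day *Py. ultimum* cultures incorporate nitrate added to rye broth. When comparing metabolism or gene expression across species, measure each culture's spent broth before accepting the sample.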